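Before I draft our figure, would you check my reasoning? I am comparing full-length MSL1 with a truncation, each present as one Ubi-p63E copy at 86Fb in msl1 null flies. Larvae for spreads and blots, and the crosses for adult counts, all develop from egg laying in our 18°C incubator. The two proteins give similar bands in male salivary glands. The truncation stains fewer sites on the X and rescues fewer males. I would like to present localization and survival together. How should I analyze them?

Staining and rescue both depend on how much transgenic protein an animal contains, so they can be read together when the dose is comparable. That becomes doubtful when polytene larvae grow at 18°C and viability crosses at 25°C. Ubi-p63E constructs can yield more protein in the cold, contrary to the GAL4/UAS pattern, although the evidence is limited to co-expressed MSL1 and MSL2 at 86Fb.

All your animals develop in the same incubator, so no temperature difference separates your assays. Landing site and copy number also match. Go ahead with the ordinary analysis.

1. Code the slides so that the scorer does not know the genotype, and use images taken with identical settings.
2. Count stained bands on the X in several well-spread nuclei per larva. Average within each animal, and treat larvae as the replicates when comparing constructs.
3. For each cross, divide the number of rescued null males by the number in a suitable sibling class, adjusting for the expected Mendelian ratio. Keep counting until emergence ends, because weak males may be delayed.
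4. Compare this relative viability between constructs across independent crosses, and report the difference with a confidence interval.
5. Quantify your existing blot against its loading control, using an exposure in the linear range. Show it with the other panels, since it addresses whether the truncated protein is simply scarce.
6. Give the promoter, site, copy number and rearing temperature in the legend.

If the differences hold across replicates, you can report that the truncation impairs both X localization and male rescue under these conditions, and that low abundance is unlikely to explain the staining defect. You need no second rearing temperature or dosage correction to put those results in one figure.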